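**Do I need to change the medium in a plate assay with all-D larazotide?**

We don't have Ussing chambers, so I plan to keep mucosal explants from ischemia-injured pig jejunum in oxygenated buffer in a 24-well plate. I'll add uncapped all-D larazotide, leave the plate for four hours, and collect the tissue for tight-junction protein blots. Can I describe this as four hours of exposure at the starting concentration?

You can only say that once you have measured it. On injured pig jejunum ex vivo, the D form has a half-life of a little over an hour, about twice that of the L form, so expect to lose most of it. The picture isn't consistent from lab to lab, and your ratio of tissue to buffer may affect the rate.

D-residue bonds do resist most mammalian peptidases. However, this peptide's ends are glycines, which have no D or L version, and they still come off. Enzymes such as aminopeptidase M are the likely cause, although uptake or adsorption could account for some loss.

Set up a pilot plate with the D and L forms at the same concentration, each on matched explants and in wells without tissue. Collect medium at 0, 30, 60, 120 and 240 minutes for LC-MS.

Take the most care over which masses you follow. Include each parent and the products missing one N-terminal glycine, both N-terminal glycines, the C-terminal glycine alone, and all three. The L form mainly yields the C-terminally shortened product, but the D form mainly yields the one missing a single N-terminal glycine. Watching only for the familiar L product would falsely reassure you. The assay is doing its job when you can quantify each parent over time and set its loss against the fragments formed.

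Loss in tissue-free wells calls for checking adsorption and chemical instability. Loss that requires tissue but produces none of these fragments calls for checking uptake, movement through the explant and other cleavages. With little loss, you can use your proposed description.

If the parent drops as glycine-trimmed products climb, don't just add extra, since higher doses need not help and the main D fragment inhibits barrier recovery at hundredfold excess. Choose the incubation time from your half-life and run a concentration series.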